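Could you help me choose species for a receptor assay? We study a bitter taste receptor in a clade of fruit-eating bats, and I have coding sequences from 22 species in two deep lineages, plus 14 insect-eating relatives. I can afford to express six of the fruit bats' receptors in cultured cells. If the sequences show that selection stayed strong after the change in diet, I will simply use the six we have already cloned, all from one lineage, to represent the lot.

The natural first move is one RELAX run comparing all the fruit eaters with the insect eaters, but that cannot tell you whether your six clones are representative. The model, ω(test) = ω(reference)^K with ω as dN/dS, assigns one exponent to the entire test set. Your cloned lineage could yield significant intensification (K > 1) for the clade while its sister is relaxed (K < 1), despite their common diet. You would then assay only half the story.

Here is what I would do before committing the budget.

1. Verify any premature stops, frameshifts or splice defects and locate them on the phylogeny. Retain alignable damaged copies with the affected codons masked.
2. Commit to the two deep lineages as your groups now, whether or not you find damage. Much finer divisions would sacrifice power.
3. Obtain the combined K as a preliminary figure.
4. Estimate K for each lineage, including its internal branches. Name the same insect eaters as reference in both runs, leave the other fruit bats unlabelled, and adjust the p-values for multiple testing. Your choice of species rests on these two runs.
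5. Check them against the mutations and branch-model dN/dS. Intensification alongside pseudogenes calls for a look at the alignment and for mixed regimes. Refit without pseudogenes, and see whether the combined signal survives removing its apparent driver.
6. Use the same groups for related taste receptors to learn whether any shift is peculiar to yours.

If the estimates point the same way, the combined result is a fair summary, and this analysis raises no objection to your existing clones. If they point opposite ways, assay three intact receptors from each lineage and draw separate conclusions. I would also sample both if either test is nonsignificant, since that does not demonstrate maintained constraint. Keep relaxed but intact receptors on your shortlist, because they may well respond in your assay.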